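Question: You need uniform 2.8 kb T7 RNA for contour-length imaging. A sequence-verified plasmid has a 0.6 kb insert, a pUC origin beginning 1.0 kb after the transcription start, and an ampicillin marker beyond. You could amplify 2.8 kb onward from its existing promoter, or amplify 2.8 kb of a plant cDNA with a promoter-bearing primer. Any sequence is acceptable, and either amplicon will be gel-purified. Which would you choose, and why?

Model answer: PCR substitutions are the familiar objection to both routes, but they hardly matter when any sequence is acceptable. The real difference is that the first obtains its length from the machinery that maintains a vector. Sequence that serves one process can accidentally instruct another, and a map is unlikely to say so. Purifying the DNA cannot remove an instruction that is part of it.

On the plasmid amplicon, every polymerase must cross the origin to finish. Any that stop there will leave shorter molecules, which would lower the mean contour length or be misread as broken or tightly folded RNA.

I would choose the cDNA, because the pUC origin can terminate about half of the T7 polymerases that cross it. The cause is probably a terminator-like sequence, and the efficiency may depend on orientation and conditions, but the sensible limit for this plasmid is 1.0 kb, which is 1.8 kb too short.

I would confirm that the cDNA amplicon includes no vector origin and only one T7 promoter. Since it could contain its own stops, I would run a small, DNase-treated reaction on a denaturing gel. Staining understates short molecules, so I would divide each band's intensity by its length when judging purity, and proceed to imaging once the product is essentially all 2.8 kb.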